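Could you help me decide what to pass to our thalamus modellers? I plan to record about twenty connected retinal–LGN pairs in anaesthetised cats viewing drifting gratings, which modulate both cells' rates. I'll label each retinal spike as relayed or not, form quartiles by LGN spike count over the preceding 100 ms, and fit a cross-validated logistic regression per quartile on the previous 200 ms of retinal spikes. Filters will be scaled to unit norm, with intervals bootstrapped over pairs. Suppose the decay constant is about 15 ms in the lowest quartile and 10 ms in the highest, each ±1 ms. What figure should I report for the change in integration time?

The number begins as a retinal spike, which is either followed by an LGN spike at monosynaptic latency or counted as a failure. LGN spikes driven by other inputs are left out of those labels but still enter the activity count. Chance coincidences within the narrow relay window should mislabel only a small fraction, mostly weakening the filter without changing its decay.

Each labelled spike then enters a quartile. Because the grating drives both cells, the highest quartile receives more short retinal intervals, raising the possibility that different training data alone produce different filters. However, logistic regression estimates relay probability given the retinal history. If one fixed filter of that form governs relay, changing which histories are sampled changes precision while leaving the target coefficients the same. Sorting uses earlier LGN spikes, so it does not select on the outcome being predicted. Bias requires model mismatch or uneven regularisation, and it would have to remove a third of the decay constant. With typically thousands of spikes per pair and intervals of 5–30 ms represented in every quartile, that is unlikely. Passing the recorded retinal trains through one fixed filter and repeating the analysis would measure the sampling contribution, which should be near zero.

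At the fitting step, baseline efficacy goes into the intercept, and unit-norm scaling discards gain. Neither operation changes an exponential's time constant, and the 200 ms window loses essentially none of its tail. What remains is an effective integration time, which includes the influence of inhibition and post-spike recovery as well as membrane properties.

The figure to report is a shortening of about 5 ms, from 15 to 10 ms, or roughly one third, between the lowest and highest activity quartiles. The uncertainty is about ±1.4 ms if the two errors are independent, though bootstrapping the within-pair difference is preferable. The modellers should receive it as the change in effective retinogeniculate integration time under grating stimulation in anaesthetised cats.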